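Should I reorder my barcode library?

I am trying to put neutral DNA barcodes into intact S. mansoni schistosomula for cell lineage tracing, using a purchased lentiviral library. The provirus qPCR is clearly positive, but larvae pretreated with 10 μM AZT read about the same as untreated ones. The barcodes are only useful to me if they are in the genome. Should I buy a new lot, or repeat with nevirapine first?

Best answer: Keep the library for now. Matching readings are what you should expect from whole schistosomula, even with integrated barcodes. Nevirapine can be just as ineffective despite needing no metabolic activation, and so can an integrase inhibitor. The cause is unknown, and the evidence is too sparse to exclude slight inhibition.

Repeat with DNase-treated library alongside an identical dose inactivated for two hours at 65°C. After one to two days, early and late cDNA should be barely detectable in the heated group. Next, preamplify between vector and retrotransposons with two separate anchor sets. Divide vector qPCR copies by those from unamplified DNA at the same dilution, and look for a clear excess with active library.

Then sequence across the insertion boundaries, because reading a barcode does not locate it. Keep reads with the vector end and at least 30 uniquely placed worm bases at mapping quality 30, drop duplicates, and pool sites within 250 bases. Count separately the minority where the LTR's terminal CA touches worm DNA. Those junctions, together with a signal that heating eliminates, support integration whatever AZT does.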